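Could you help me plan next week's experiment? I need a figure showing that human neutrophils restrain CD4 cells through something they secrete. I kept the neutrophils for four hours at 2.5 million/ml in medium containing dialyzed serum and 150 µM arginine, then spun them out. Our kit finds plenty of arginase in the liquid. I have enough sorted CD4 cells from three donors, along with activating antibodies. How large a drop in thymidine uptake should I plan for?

The usual reasoning runs from a positive arginase kit to suppression, but the kit only shows what the enzyme can do under ideal conditions. In culture, its effect takes two to three days of conditioning to prevail, while a small stimulatory factor is out within minutes. Your four-hour material will probably raise uptake, perhaps severalfold.

Build the figure around harvest time. Collect at 30 minutes and 24, 48 and 72 hours, from 0.25 to 5 million cells/ml, with and without 1 mM nor-NOHA throughout. Add inhibitor-only and arginine-free wells, and measure arginine before and after the CD4 culture.

Give the cells 48 hours of activation and 16 of thymidine, then divide by each donor's activated medium control. Back up increases with dye dilution. The nor-NOHA arm reveals the stimulation, and the shortfall without it is arginase's contribution. Look for your drop in late, dense harvests, where 1 mM arginine should lift counts above control.

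These timings come from one laboratory, so trust your own curve, and check the size of the boost in complete serum.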